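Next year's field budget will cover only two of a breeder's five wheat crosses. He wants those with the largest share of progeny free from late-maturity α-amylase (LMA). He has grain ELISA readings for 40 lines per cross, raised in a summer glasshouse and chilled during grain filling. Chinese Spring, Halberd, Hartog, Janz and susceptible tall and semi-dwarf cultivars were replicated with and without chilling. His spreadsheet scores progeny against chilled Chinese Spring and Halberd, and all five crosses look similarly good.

**1. Can he treat the crosses as equal and choose on yield?**

He cannot do so yet, because every percentage depends on the pass limit. His two references are tall wheats protected by altered LMA-1 alleles on 7B, and such wheats can express LMA after summer chilling. A limit drawn from them may be high enough to pass most of a poor cross, hiding real differences. Warm conditions suppress LMA in semi-dwarfs left unchilled, but can intensify it when a shock follows.

**2. How does he obtain proportions worth comparing?**

First, he selects Hartog and Janz as negatives because of their history of low readings after shock. He checks that the chilled controls were handled just like the progeny and retrieves the temperature drop from the logs.

Second, he verifies that both negatives read about the same with and without chilling, and that the chilled susceptible cultivars stand clearly above them. Failing that, he needs a new run.

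Third, he converts optical densities to logarithms. The new limit is the average for chilled Hartog and Janz replicates plus three times their standard deviation, a rule of thumb he should validate at his site.

Fourth, he rescores all progeny against that limit and divides the number passing in each cross by the number tested. Chinese Spring and Halberd now serve only to indicate background when unchilled and induction strength when chilled. Reports from other laboratories are inconsistent, so that contrast is also his check on whether they rose here.

**3. What should he confirm before committing the budget?**

A cross rich in tall progeny could be penalized by a strict limit from semi-dwarf negatives, so he should retest tall near misses. Summer induction can also rearrange lines, and therefore crosses. Before dropping a family on summer failures alone, he should regrow those lines without chilling, at 22–23°C in the day and 15°C overnight, which appears to reflect field behavior better. He can then recalculate the shares and choose.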